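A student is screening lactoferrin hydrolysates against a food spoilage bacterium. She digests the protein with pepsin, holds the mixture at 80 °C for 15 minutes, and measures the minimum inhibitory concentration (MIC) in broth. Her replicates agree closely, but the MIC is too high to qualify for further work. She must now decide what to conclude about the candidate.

A lactoferrin digest's MIC can be about twenty times higher when pepsin is stopped by heat than by raising the pH.

1. Do her close replicates exclude this loss? They do not, because every replicate was heated.

2. Does lactoferricin's heat stability exclude it? It does not, because the digest may contain little of that peptide and owe its activity to other fragments.

3. What should she do? She should split fresh digests, heat one half, bring the other to pH 8.0 with NaOH, and match final pH and salt. Heated MIC divided by unheated MIC suggests real loss if it repeatedly reaches four.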